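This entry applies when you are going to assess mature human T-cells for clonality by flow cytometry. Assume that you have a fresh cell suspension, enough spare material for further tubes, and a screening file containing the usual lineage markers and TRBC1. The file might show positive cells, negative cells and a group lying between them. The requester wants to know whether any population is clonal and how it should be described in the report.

Resolve the intermediate group by staining TRBC1 and TRBC2 together. TRBC1-only tubes commonly create artefactual dim subsets in benign and malignant samples alike, so that position tells you neither clonality nor isoform.

1. Prepare one tube with JOVI.1-FITC for TRBC1, anti-TRBC2-AF647, and antibodies to CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45 and TCRγδ. This measures both isoforms on every cell. Use CD26 instead of TCRγδ for Sézary requests.

2. Stain a normal control alongside it, and retitrate if its two populations separate poorly. The control shows what a readable result looks like.

3. Collect about 100,000 cells, with at least 200 per subset of interest, because ratios from sparse gates are unstable.

4. Gate the suspect αβ cells using only the other markers. It is circular to draw around dim cells and then cite their similar staining. If no independent gate is possible, report the subset as indeterminate.

5. Display TRBC1 against TRBC2 and calculate TRBC2-positive events divided by TRBC1-positive events. Values under 0.18 or over 5.7 mean that one isoform exceeds 85%, so report restriction to that isoform. Do not call a clone for values in between.

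6. If surface CD3 or TRBC is still faint or missing, rule out γδ and NK cells, which lack a surface αβ receptor. Stain the other surface antigens on a new aliquot, then fix, permeabilise and stain both isoforms internally. Record continued absence as TRBC loss.

7. If anti-TRBC2 is unavailable, do not count dim events as positive or negative. An expert may accept one dim peak spanning an independently gated, phenotypically distinct population as support for clonality. Otherwise, report it as indeterminate and arrange dual staining, Vβ analysis or TCR gene rearrangement testing as clinically needed.

8. Remember that about one in eight samples without T-cell malignancy carries a clone of uncertain significance. Interpret each restricted population by its size, phenotype and clinical context before signing out.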